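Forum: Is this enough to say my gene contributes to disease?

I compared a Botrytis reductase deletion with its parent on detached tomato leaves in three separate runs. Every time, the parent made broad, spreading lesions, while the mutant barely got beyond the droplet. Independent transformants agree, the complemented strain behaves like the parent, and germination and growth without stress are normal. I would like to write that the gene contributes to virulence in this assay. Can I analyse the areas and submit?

**Best answer:** Yes, you can go ahead with the ordinary comparison.

The time to worry about detached tomato is when an antioxidant mutant looks normal, or nearly so, and someone wants to call the gene dispensable. That assay can conceal defects that appear on attached leaves of other plants. The remedy then is to test several hosts in parallel and look for a strain × host interaction.

Your mutant barely leaves the droplet, so the assay has plainly revealed its defect. Another host could give a different effect size, but that would not undo your result on tomato. Your transformants and complementation tie the defect to the gene, and normal growth argues against general unfitness.

Subtract the droplet area from each infected area and divide by the parent's mean for that run. Compare strains while accounting for run and source plant, and give a confidence interval and the fraction of inoculations that formed lesions. Keep your sentence as written. Blaming the plant's oxidative burst would be a further claim needing its own experiment.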